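When single cells are lysed and digested in one well and injected into a mass spectrometer without clean-up, cysteine reduction and alkylation are usually both skipped. In manual, label-free digests of single HeLa cells, however, cysteine-containing peptides go undetected without a reducing agent. Adding dithiothreitol (DTT) to the digestion mix makes them detectable without alkylation, and gives roughly a fifth more peptide precursors overall and a smaller gain in proteins. Dropping both steps therefore loses identifications that take no extra handling to recover.

DTT breaks disulfide bonds, which hide peptides from standard searches, but it does not permanently block the resulting thiols. They likely stay free because acidifying the digest slows reoxidation, although residual DTT and cold storage could also be responsible. The steps below keep all three conditions.

1. Add DTT to the digestion mix and leave out the alkylating agent. A concentration of 250 µM in the mix works, though it is not an established optimum. One workable mix also contains 30 mM triethylammonium bicarbonate at pH 8.5, 0.05% dodecyl maltoside, 10 ng/µL trypsin and 5 ng/µL Lys-C.

2. Digest as usual. In automated processing, about 0.75 µL of mix per cell and two hours at 50 °C work, with water added throughout to prevent drying and reach about 4 µL.

3. Acidify the digest, keep it cold and inject it directly. Adding 1 µL of 1.5% formic acid to about 4 µL of digest works.

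4. Search with unmodified cysteine. Turn off fixed carbamidomethylation, a common default that assumes alkylation and would hide the cysteine peptides you have recovered.

5. Results differ between labs, so check the benefit by comparing your mix with and without DTT, using similarly sized cells on one plate and a randomized injection order. Search without matching identifications between runs, and compare the counts of cysteine-containing precursors, total precursors and proteins.

The gain isn't established for other cell types, other instruments or automated digestion, nor is it established that DTT alone recovers as many cysteine peptides as reduction with alkylation. Free thiols can reoxidize, so conventional alkylation still makes sense if the peptides will later return to neutral or basic pH, and omitting DTT is right when you need native disulfides intact. Otherwise, for one-pot digests that are acidified and injected directly, include DTT by default and skip only the alkylation.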